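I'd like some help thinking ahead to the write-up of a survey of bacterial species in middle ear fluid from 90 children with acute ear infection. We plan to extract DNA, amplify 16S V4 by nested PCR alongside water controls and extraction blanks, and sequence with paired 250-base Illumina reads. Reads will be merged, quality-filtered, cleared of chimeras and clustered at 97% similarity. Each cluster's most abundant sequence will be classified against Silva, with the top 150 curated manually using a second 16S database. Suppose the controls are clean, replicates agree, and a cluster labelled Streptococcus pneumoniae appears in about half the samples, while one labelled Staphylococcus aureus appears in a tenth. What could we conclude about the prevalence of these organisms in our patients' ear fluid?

The species names are what catch my eye, because V4 gives you only about 250 bases, and a 97% cluster takes in sequences differing at up to about seven of them. Across this region, S. pneumoniae is identical or nearly identical to S. mitis, S. oralis and S. pseudopneumoniae. Likewise, S. aureus falls into the same cluster as S. epidermidis and several other coagulase-negative staphylococci. A second database cannot recover differences that the reads don't contain, and switching to exact sequence variants would not reliably do so either.

That would matter little if those relatives were unlikely to be in your samples, but both groups have an easy route in. Commensal streptococci live in the nasopharynx, which connects to the middle ear, and coagulase-negative staphylococci are common in the ear canal, through which the fluid is collected. Clean blanks argue against laboratory contamination and agreeing replicates show repeatability, but neither establishes the species or excludes pickup during sampling.

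The two labels deserve different levels of confidence. Pneumococcus is a leading cause of acute otitis media, so it probably accounts for many of the streptococcal positives, especially where that cluster dominates, although this inference comes from clinical knowledge. The staphylococcal cluster could easily be mostly canal flora, with little or no S. aureus.

You could report that DNA from the S. pneumoniae/mitis group was detected in about half the fluids, and Staphylococcus DNA in about a tenth. At this assay's sensitivity, those figures are approximate upper limits for the two named species.

To give species prevalences, keep some of each extract for specific qPCR, using lytA, ideally with piaB, for pneumococcus and nuc for S. aureus. That means testing only about 45 and nine positive samples respectively. If collection is still ahead of you, paired canal swabs would help you judge where the staphylococci came from.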